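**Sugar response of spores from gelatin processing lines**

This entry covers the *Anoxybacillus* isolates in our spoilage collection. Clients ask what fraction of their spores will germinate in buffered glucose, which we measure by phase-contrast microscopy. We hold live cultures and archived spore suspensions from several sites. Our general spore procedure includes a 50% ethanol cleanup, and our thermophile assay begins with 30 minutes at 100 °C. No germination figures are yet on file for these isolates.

Do not run those two procedures back to back by default. In the related genera *Geobacillus* and *Parageobacillus*, either treatment activates spores, whereas ethanol followed by heat can leave almost none germinating in sugar. The evidence is narrow and does not cover *Anoxybacillus*, so establish the treatment for each isolate as follows.

1. **Read the purification record before heating archived spores.** Washing does not undo earlier ethanol exposure. Replace stocks whose history is unknown.

2. **Grow three independent crops and harvest in water.** Begin with four days at 55 °C if the isolate sporulates well there. Keep conditions fixed, because crop age and temperature can alter the response.

3. **Divide each crop into four portions.** This is the essential step, because it separates an unresponsive isolate from an unsuitable pretreatment.
   - Leave the first untreated to show whether activation is needed.
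   - Give the second 50% ethanol for one hour at 25 °C, then four water washes.
   - Give the third 100 °C for 30 minutes, then cool it on ice.
   - Give the fourth the ethanol, the washes and then the heat.

4. **Incubate all portions at 55 °C in buffer, with and without 100 mM glucose.** The blanks reveal darkening unrelated to sugar.

5. **Count 100 to 150 spores at zero and four hours.** Include grey and dark spores in the germinated fraction p. For n spores, the standard error is √[p(1−p)/n]. Record values under about 5% as below quantification, since they rest on very few spores.

6. **Plate unresponsive portions on rich agar.** Spores that ignore glucose may still be alive.

7. **Adopt the simplest treatment that responds consistently.** If ethanol and heat each work but fail in sequence, mark ethanol-cleaned stocks "Do not heat activate." Schedule time courses only after this is settled, to avoid spending days on an unresponsive preparation.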